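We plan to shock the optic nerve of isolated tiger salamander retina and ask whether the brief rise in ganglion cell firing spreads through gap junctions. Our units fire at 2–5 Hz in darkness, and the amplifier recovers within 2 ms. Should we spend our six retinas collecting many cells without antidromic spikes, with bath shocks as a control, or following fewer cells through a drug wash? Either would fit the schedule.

The usual concern is that the shock artifact will hide antidromic spikes, but those arrive at about 5 ms, after your amplifier has recovered.

I would think harder about the fact that your first design argues by elimination. It removes two explanations and awards the effect to a third. That works only if the list is complete, and a powerful stimulus can lengthen the list by altering the very things being measured.

Your bath shocks address current spreading through the saline, and your selection addresses spikes running back along the recorded cell's axon. A cell made briefly more excitable by the nerve volley could pass both tests. You would count it as coupled, and collecting more such cells would only make an overestimate look precise.

Take the drug wash. In salamander, the brief excitation survives gap-junction blockade while the later suppression usually disappears, so the excitation may partly be a change in intrinsic excitability. Give 100–200 shocks, 1–1.5 seconds apart, then repeat on the same cells in 100 µM meclofenamic acid. Compare early and late firing separately with the 320 ms before the shock, using loss of suppression as your sign that the drug acted. If excitation remains, write that coupling alone is unlikely to explain it. Call altered excitability plausible and no more, since blockade may be incomplete and chemical excitation remains untested.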